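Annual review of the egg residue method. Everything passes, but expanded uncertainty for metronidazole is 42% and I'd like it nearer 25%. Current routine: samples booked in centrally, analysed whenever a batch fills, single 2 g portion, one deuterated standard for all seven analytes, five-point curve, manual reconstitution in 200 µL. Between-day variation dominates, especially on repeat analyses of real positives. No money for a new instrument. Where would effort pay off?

I'd start with sample handling. Real positives varying more than spikes points to storage or subsampling, and your samples wait for varying times. Refrigerated egg can lose over half its metronidazole in a month, which neither fresh spikes nor the internal standard will reveal. If yours wait in the fridge, check whether repeats read lower the longer the gap.

1. Homogenise the whole sample on the day it reaches booking-in, weigh several portions and freeze them at −20 °C in the dark. Set a maximum wait, checking stability beyond a month, and use a fresh portion for each repeat. Metronidazole is light-sensitive, and yolk and white can carry different concentrations.
2. Buy labelled metronidazole, unless that is already your internal standard, and add it before extraction. Another analyte's label won't track daily changes in recovery and suppression.
3. Extract positives in duplicate, ideally on separate days, since same-day duplicates won't reduce a day effect.

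To see which matters, homogenise a pool of positive eggs and run frozen portions in duplicate on five days spanning your longest wait, alongside fresh spikes and portions held the usual way. Drift only in the usual portions means storage, poor duplicates suggest mixing, and everything moving together means internal standard or calibration. In that last case, check the working solutions and use matrix-matched calibrants. Keep the spare pool frozen in aliquots as your QC.

I'd leave the number of curve points and the reconstitution alone, as a matched standard corrects volume errors. Reaching 25% means cutting standard uncertainty from 21% to 12.5%, which is plausible, but recalculate using only data from after the changes.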